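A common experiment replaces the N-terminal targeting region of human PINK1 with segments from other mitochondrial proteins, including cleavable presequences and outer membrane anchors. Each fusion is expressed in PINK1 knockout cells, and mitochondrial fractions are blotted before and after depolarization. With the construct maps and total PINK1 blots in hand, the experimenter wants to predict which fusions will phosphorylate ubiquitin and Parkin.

Sort the constructs by delivery route before considering abundance. The reason follows from how the signal arises. Roughly,

phosphorylation ∝ amount of PINK1 × fraction activated × substrate recognition.

A total PINK1 blot reports only the first factor. The second appears to require engagement with the TOM import complex upon depolarization. A direct anchor bypasses that step, so expect plentiful protein with little or no ubiquitin or Parkin phosphorylation, even after CCCP. Wild type and HSP60, OTC or F1-ATPase beta presequence fusions should activate.

Activation also needs the predicted helix at residues 111–135, which packs against the C-terminal extension. Therefore, keep everything from Ile111 onward.

Three factors call for three measurements: mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Compare vehicle with three hours of 10 µM CCCP, including wild type, kinase-inactive D384A and HSP60–PINK1(111–581). Divide each signal by a mitochondrial loading control, then by the corresponding depolarized wild-type ratio.

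Reported Parkin recruitment by anchored fusions might reflect overexpression or feedback. Evidence on anchoring is narrow and laboratories disagree, so check your fusion at several expression levels.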